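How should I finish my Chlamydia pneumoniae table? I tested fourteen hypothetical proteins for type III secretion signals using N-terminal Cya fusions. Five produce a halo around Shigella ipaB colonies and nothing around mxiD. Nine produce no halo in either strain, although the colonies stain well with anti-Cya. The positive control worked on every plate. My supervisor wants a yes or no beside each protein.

Test all nine in liquid culture before writing "no" beside any of them. Plates can miss a substantial share of real signals, and neither good staining nor a working control protects you from that. Your five positives stand.

Harvest exponential cultures of both strains and blot for Cya in the pellets and in supernatants concentrated roughly 25-fold. For each construct, check that cAMP receptor protein stays inside and that ipaB exports IpaD.

Then ask what proportion got out. With unsaturated bands, that is (S/c)/(S/c + P), where S is supernatant intensity, P is pellet intensity, and c is how many times more culture the supernatant lane represents. At c = 25, equally dark bands mean only about 4% release. Nobody has validated a cutoff, so include known secreted and non-secreted fusions.

Write "yes" for a clear, ipaB-specific share, and "no" for an empty lane or a trace of a heavily expressed fusion. Write "unresolved" if expression or controls fail or mxiD releases it. List the assay used, and recheck start codons and orthologs for the negatives.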